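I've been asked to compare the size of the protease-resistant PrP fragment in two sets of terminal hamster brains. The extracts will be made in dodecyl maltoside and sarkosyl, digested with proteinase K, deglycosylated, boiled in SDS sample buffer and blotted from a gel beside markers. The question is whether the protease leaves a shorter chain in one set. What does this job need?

Those detergents make me pause. Some late-disease rodent prions treated with them elute near BSA on Superdex 200 in detergent-free buffer even though they are large, and micelles add scattering at the same place. If I were sizing intact particles, I would check my preparation by sedimentation and run a detergent blank, especially as labs get different answers and small oligomers can dominate amplified or possibly early samples.

But these samples will be boiled in SDS, and there is no column. I am taking the assemblies apart on purpose to measure the chain, so ordinary markers suit the question.

I'll digest both sets identically and load similar amounts in alternating lanes, with markers on either side. Then I'll plot log marker mass against relative migration and interpolate the PrP bands. A lane containing both samples will help show whether a slight offset is a real doublet. I'll use an antibody against the protease-resistant core so that trimming doesn't remove its epitope.

I'll run the gel as planned and report apparent fragment masses.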